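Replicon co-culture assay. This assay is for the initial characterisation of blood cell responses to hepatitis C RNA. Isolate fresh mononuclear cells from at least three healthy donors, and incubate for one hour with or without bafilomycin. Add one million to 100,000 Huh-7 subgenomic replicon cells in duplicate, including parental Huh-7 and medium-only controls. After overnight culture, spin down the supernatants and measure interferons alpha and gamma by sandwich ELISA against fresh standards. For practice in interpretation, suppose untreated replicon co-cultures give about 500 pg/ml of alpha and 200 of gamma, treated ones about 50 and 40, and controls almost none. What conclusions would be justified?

The first comparison is between replicon cells and the controls. Sandwich ELISAs are well suited to culture supernatants, and the untreated values lie comfortably within the range of ordinary kits. Almost no signal with parental cells argues against a general reaction to foreign hepatoma cells. Huh-7 cells make little interferon alpha and are not a plausible source of gamma, so the blood cells are the likely producers. A selected replicon line can differ from its parent in more than viral RNA, but such a difference would have to induce substantial interferon alpha on its own. Viral RNA is the likelier stimulus, and a cured replicon line would confirm it.

The bafilomycin comparison needs more care. The familiar test for endosomal sensing uses a soluble ligand and one responding population, so the drug has few places to act. Here the stimulus is a living cell, and no washout is specified. Bafilomycin could therefore affect RNA transfer from the hepatoma cells, as well as acidification or cytokine release in the blood cells. This limits where its action can be placed, without undoing the observed inhibition. Simple toxicity would have to disable most of the producing cells to explain falls of 90% and 80%. That is less likely than the drug's established effect on endosomal sensing at usual doses, but viability and a response to an endosome-independent stimulus should be checked.

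The justified conclusion is that replicon-bearing cells induce both interferons in mononuclear cell co-cultures without needing virus particles, and that most of this response is bafilomycin-sensitive. This is consistent with a requirement for endosomal acidification. The likeliest explanation is TLR7 sensing by plasmacytoid dendritic cells, with gamma following from activated NK cells, but these data do not identify the receptor, the producing cells or the order of events. Those require depletion, intracellular staining or specific blockade. The residual 50 and 40 pg/ml do not establish a second pathway.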